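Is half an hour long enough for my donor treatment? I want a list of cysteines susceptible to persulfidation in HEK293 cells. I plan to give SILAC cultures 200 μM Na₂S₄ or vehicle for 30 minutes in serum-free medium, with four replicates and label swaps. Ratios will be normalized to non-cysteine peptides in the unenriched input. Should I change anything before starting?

Your plan is fine. Half an hour would be a concern with NaSH or Na₂S, which cannot directly modify reduced thiols and may leave almost no sites measurably increased. Those salts can raise total persulfidation in some cells over 1 to 24 hours, but labs get mixed results for untested reasons, so anyone using them should run a pilot beside a polysulfide control.

Your donor, Na₂S₄, is already a polysulfide and reacts with thiols directly. Run the experiment as written, expect most quantified sites to rise, and confirm that in your treated/vehicle ratios.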